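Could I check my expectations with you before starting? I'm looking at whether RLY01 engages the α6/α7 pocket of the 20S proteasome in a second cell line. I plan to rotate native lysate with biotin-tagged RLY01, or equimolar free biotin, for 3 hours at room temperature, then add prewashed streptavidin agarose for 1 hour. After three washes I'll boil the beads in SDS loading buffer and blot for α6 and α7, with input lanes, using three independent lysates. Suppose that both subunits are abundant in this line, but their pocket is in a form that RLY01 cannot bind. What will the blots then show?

Let's follow the proteasome through both tubes. In native lysate, α6 and α7 mostly travel together in the 20S particle, so we expect their bands to rise and fall together. With the pocket unavailable, they need some other way to stay on the beads.

One route is sticking to agarose or streptavidin, or simply remaining in trapped lysate. We have the same beads, lysate and incubation in both tubes, so this background should largely cancel. If each wash leaves roughly a tenth of the liquid, three washes leave about 0.1% of the soluble carryover. An abundant protein might give a faint band, but we would see it in both lanes.

The part that doesn't cancel is the probe itself. One set of beads displays a linker and a drug-like molecule, while the other displays only biotin. Could that surface capture proteasomes elsewhere? To mislead us, it would have to hold them through all three washes. Weak contacts generally release within seconds, and the 20S is a stable, soluble particle that should tolerate four hours at room temperature. Capture through the biotin is also unlikely, since streptavidin buries it in both tubes. A second binding site or an aggregating probe could do it, but nothing given points to either, so we should treat these as the less likely outcome.

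We therefore expect strong α6 and α7 bands in the inputs, and absent or similarly faint bands in the biotin-RLY01 and free-biotin pull-downs, with no reproducible enrichment across the three lysates. Abundance alone should not produce a positive result. Running the original cell line alongside would show that the probe and capture worked. If we did see enrichment, we would check that excess untagged RLY01 competes it away, remembering that even this would show compound-specific association without locating it to the pocket.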